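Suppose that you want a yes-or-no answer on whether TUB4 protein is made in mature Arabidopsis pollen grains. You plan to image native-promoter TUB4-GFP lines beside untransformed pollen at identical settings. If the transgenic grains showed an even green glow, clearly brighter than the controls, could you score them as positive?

Yes. An even glow is a problem when you need to trace microtubules in Arabidopsis grains, where tagged tubulins are largely diffuse. That job calls for the MAP4 microtubule-binding domain reporter LAT52::mCherry-MBD, checked for oryzalin-sensitive filaments in your own pollen because labs get differing results.

Your question is only whether the protein is made, and answering it requires no visible filaments. Fluorescence above the untransformed background shows that the fusion is present, whatever makes it diffuse. Keep the TUB4-GFP lines and score those grains as expressing it.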